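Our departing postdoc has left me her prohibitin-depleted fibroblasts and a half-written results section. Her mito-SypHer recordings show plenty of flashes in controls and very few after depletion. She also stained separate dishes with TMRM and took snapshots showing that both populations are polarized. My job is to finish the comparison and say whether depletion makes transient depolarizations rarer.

What would I see if the voltage still dipped but matrix pH stopped responding? I would see exactly these data, because flashes report only the response and snapshots miss the dips. I need both probes in one movie. I'll pick out transient TMRM losses first, then ask whether SypHer brightens at the same place and moment. Dips divided by minutes gives frequency, and flashing dips divided by all dips gives coupling. Both go in the paper. Since labs disagree about this link, I should verify roughly 90% coupling in our untreated cells.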